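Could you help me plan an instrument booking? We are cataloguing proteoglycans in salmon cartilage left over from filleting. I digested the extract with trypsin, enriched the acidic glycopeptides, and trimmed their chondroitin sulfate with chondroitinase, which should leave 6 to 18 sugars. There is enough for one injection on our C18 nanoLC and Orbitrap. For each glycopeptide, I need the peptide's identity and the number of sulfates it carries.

Spend that injection entirely in positive mode. Fragile sulfates make polarity switching tempting, but extensive loss happens during collisional fragmentation (HCD) and appears limited in gentle nanospray. Negative scans would sequence your peptides poorly and take time from weak precursors.

Spray near 1.8 kV with 0.2% formic acid, and collect MS1 at 120,000 resolution. Identify peptides from HCD at 30% and 40% energy, searching the whole glycan as a neutral loss from serine. Require three b/y ions, the bare peptide or a linker ladder, and m/z 362.11.

Count sulfates from the neutral monoisotopic precursor mass M, because fragments undercount. After subtracting adducts and other modifications, calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the unsaturated hexasaccharide. Accept an integer s matching within 10 ppm. A fragment 212.0086 Da above the bare peptide reveals a phosphate posing as sulfate.

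The evidence comes from one instrument setup, so overlay chromatograms 79.9568 Da apart. If substantial lighter peaks exactly track heavier ones, soften the source for future work and report these counts as minimums.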